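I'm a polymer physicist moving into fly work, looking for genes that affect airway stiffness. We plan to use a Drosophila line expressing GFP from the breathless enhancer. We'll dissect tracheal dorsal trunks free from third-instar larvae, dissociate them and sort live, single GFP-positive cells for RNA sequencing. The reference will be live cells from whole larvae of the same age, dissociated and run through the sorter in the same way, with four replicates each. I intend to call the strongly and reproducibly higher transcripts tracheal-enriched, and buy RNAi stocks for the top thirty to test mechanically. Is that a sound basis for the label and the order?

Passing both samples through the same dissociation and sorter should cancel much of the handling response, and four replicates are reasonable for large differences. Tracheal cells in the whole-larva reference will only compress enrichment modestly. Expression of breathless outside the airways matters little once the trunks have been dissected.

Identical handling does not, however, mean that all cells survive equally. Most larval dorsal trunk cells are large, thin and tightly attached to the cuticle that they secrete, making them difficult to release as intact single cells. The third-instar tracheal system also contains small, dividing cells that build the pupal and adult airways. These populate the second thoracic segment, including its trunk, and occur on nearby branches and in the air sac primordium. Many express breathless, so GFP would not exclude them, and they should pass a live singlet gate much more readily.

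Would that make the proposed label wrong? Small and large cells from a dissected trunk are both tracheal. Uneven recovery could shift the ranking or leave some genes off the list, but the claim is only that the transcripts found are enriched in tracheal cells relative to the whole larva. It does not promise a complete inventory, and whether a gene affects stiffness is what the RNAi experiments will decide.

The label would fail if much of the sorted material came from another organ. That is a real concern when whole animals, particularly embryos, are sorted on breathless, because the enhancer is active in other tissues and a sorter collects anything bright enough. Here those tissues are left behind before dissociation. The dissection establishes where the cells came from, and the GFP gate then helps remove any adhering fat or muscle.

The plan is therefore a sound basis for both the label and the order. Describe the strongly and reproducibly higher transcripts as enriched in third-instar tracheal dorsal trunk cells relative to whole-larva cells, and state how both were prepared. A glance at known tracheal markers in the sequencing data is a sensible routine check that costs nothing. Then buy the RNAi stocks for the top thirty and go on to the mechanical tests.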